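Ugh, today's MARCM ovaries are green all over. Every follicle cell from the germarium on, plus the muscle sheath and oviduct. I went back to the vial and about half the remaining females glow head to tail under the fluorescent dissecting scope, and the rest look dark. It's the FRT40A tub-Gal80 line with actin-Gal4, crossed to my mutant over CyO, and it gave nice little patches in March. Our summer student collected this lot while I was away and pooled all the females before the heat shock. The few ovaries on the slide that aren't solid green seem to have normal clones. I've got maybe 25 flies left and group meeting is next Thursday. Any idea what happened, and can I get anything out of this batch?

The glowing flies almost certainly lack Gal80, probably because they inherited a balancer from the MARCM stock and weren't sorted out. The batch should be salvageable.

1. Check the wings. If the glowing flies are all Curly, it's a sorting error. If some are straight-winged, suspect non-virgin mothers or a contaminated stock, and check the stock before reusing it.
2. Keep the dark, straight-winged females, probably about six. Dark Curly flies carry Gal80 over CyO and won't make clones.
3. Yeast them with males for two days, then dissect at your usual time after heat shock. Today's patchy ovaries should be scorable too.

A new cross needs over two weeks, so for Thursday, sort and heat shock any females still emerging from the original vials today.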